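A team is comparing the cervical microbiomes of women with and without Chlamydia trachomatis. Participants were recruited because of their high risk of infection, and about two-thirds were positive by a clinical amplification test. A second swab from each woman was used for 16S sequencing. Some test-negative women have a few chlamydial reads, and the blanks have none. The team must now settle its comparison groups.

**1. The usual approach dismisses these reads because the diagnostic detects fewer organisms than sequencing needs. What is the flaw?**

A detection limit applies only to material that reaches the tube. One swab may miss a sparse infection that another collects, so dismissing the reads can leave infected women among the controls.

**2. How many negatives might be infected?**

Calculate p(1−Se)/[p(1−Se)+(1−p)Sp] from prevalence p, clinical sensitivity Se and specificity Sp. With 95% sensitivity and near-perfect specificity, the answer here is about 9%. If the share of negatives with reads fits within that, missed infection is a sufficient explanation.

**3. How should the groups be settled?**

Run replicate chlamydia-specific qPCR on separately extracted cervical specimens from the discordant women. Expect most to confirm. Because evidence for that expectation is thin, include blanks and women negative by both methods, where similar positivity would undermine the confirmation. Reclassify confirmed women as infected, saving their original labels for a sensitivity analysis. Test-positive women stay positive even without reads, since sequencing misses many infections.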